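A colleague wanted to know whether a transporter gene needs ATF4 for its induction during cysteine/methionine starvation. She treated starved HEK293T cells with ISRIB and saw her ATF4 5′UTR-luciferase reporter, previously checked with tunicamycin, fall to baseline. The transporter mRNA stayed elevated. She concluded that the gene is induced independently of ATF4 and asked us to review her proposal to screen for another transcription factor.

Reporter light comes from luciferase translated under ATF4's leader, so it misses ATF4's own transcription and turnover. During this starvation, ISRIB can eliminate the weak reporter response while only partly lowering ATF4 protein, despite agreement under tunicamycin. Leftover ATF4 could be driving her gene.

Before screening, she should collect blots and luminescence together from fed, starved and tunicamycin-treated cells, with and without ISRIB. For each readout, she should divide the drug-induced drop by the stress-induced rise. If the blot shows partial inhibition, her experiment has not established independence from ATF4.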